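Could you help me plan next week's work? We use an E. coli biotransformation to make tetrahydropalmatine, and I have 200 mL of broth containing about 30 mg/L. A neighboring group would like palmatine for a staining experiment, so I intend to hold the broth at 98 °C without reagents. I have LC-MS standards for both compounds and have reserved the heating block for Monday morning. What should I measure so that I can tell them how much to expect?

Reserve the block through Wednesday. A morning may remove most of your tetrahydropalmatine, but that signal is lost at the first step of a four-electron oxidation. Palmatine arrives much later, probably through slowly reacting intermediates. In yeast broth, going from four hours to 36 can roughly quadruple it. Your medium may behave differently, so pilot the treatment.

1. Assay unheated broth for substrate, S0, and palmatine, P0, in molar units. Calibrate palmatine up to S0 + P0.
2. Heat replicate capped aliquots with equal air headspace, removing sets at 4, 12, 24, 36 and 48 hours.
3. From each set's substrate, S, and palmatine, P, calculate net yield as (P − P0)/S0. Regard the gap, S0 − S − (P − P0), as palmatine you may still obtain.
4. Finish when sets many hours apart agree in palmatine within replicate error, continuing past 48 hours if necessary.

Promise your neighbors an amount only after that, because net yields run from around a third to around 80%. If you heat the remainder in a larger bottle, follow its palmatine over time too.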